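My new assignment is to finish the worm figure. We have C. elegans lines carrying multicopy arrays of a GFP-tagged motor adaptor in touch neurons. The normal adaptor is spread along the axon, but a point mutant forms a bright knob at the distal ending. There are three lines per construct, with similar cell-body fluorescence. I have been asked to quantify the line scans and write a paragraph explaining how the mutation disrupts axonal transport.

What I can say so far is that one GFP fusion accumulates. It is tempting to think the tag cancels out because both proteins carry it. However, many GFPs associate weakly, and an axon ending is a small space. If only the mutant gets concentrated there, GFP could build a knob that the untagged mutant would never form. Similar cell bodies do not establish similar concentrations at the ending, and more lines would just reproduce the same interaction. Changing the tag therefore comes before writing the paragraph.

First, I will check whether our GFP is a monomeric variant, and remake both adaptors with the unrelated monomer mScarlet. The promoter, linker and fusion site must stay the same so that any change points to the tag.

Second, I will choose lines with similar expression across the four constructs and test whether the red wild type rescues the adaptor's loss-of-function phenotype.

Third, I will plot intensity along each axon and use regional means to calculate (ending − background)/(shaft − background). About one means no enrichment. The deciding question is whether mutant and wild type differ under each tag by more than lines of one construct differ among themselves.

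Fourth, I will add a transport marker in a contrasting color. Its distribution will show whether the machinery piles up too, and kymographs will show whether the mutant moves with it.

Fifth, I will write only about what survives. A persistent knob earns experiments on delivery, retention and retrieval. A vanishing knob gets reported as a likely tag artifact and stays out of the model. Because red proteins can also mislocalize, I would settle a disagreement using a small epitope tag, ideally at the native locus.

The evidence for this kind of artifact is limited and its cause is unconfirmed, so I should not assume our knob is false. The new lines will test that.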